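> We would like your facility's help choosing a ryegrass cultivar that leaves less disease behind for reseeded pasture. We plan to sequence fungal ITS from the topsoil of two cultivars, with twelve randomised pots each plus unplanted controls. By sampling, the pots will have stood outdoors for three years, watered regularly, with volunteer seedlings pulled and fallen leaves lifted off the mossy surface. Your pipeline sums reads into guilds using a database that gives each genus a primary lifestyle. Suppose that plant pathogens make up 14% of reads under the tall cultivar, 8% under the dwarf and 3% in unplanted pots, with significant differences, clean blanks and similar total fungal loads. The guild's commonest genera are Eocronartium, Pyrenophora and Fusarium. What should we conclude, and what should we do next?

At face value, the dwarf cultivar leaves fewer pathogens and is the better choice. Randomisation makes pot position an unlikely explanation, clean blanks argue against laboratory contamination, and similar fungal loads make it unlikely that the percentages merely reflect a changing denominator. The difference in reads is probably real.

Its relevance depends on those fungi being pathogens of ryegrass, whereas the database label says only that a genus mainly attacks plants. These pots contain another kind of plant. Eocronartium is known as a parasite of mosses, which is a fact of its natural history and not something the reads reveal. The surfaces are mossy, and three years of removing seedlings and leaves will have left that moss free to grow.

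A taller canopy could keep the surface shaded and damp, supporting more moss or more infection of it, while exposed, unplanted pots dry fastest. Topsoil samples would collect moss fragments and their parasite. That could produce the entire sequence of 14%, 8% and 3% with no difference in danger to a new sward. The low value in unplanted pots therefore does not establish that grass is the host.

The ordinary reading still has some support, since Pyrenophora includes real ryegrass pathogens. However, lifting fallen leaves removes much of its likely inoculum, and Fusarium includes both seedling pathogens and harmless residents that ITS separates poorly. Neither can be assumed to carry the difference. With a moss parasite among the commonest genera, a substantial moss contribution is likely, although its share of the cultivar gap is unknown.

No cultivar should be recommended from the guild total. The next step is to split the existing reads by genus and known host, and repeat the comparison without Eocronartium and other moss associates. If the gap disappears, the survey gives no reason to prefer the dwarf. If it persists among plausible grass pathogens, ryegrass should be sown into moss-free soil from each pot, with pasteurised portions for comparison, and the choice made on emergence and disease.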